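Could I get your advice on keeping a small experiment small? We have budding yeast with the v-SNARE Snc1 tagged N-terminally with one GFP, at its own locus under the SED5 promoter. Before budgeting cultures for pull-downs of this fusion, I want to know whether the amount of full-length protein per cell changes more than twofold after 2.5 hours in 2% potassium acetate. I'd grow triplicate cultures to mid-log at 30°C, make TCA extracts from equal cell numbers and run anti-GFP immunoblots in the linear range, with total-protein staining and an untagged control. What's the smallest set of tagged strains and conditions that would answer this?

The first thing that could enlarge this experiment is the SED5 promoter, which may respond to acetate differently from the SNC1 promoter. That would matter for a claim about native Snc1, but you will be pulling down this very fusion. Any effect of its promoter or tag belongs in your answer, so a second construct would add nothing to the budget calculation.

Next is whether the GFP signal represents intact protein. Starvation can divert Snc1 from recycling to the vacuole, where GFP outlasts its partner, so total signal could hold steady while the fusion disappears. Your gel separates the roughly 40 kDa fusion from free GFP near 27 kDa, however, and the untagged control identifies cross-reacting bands. With detection already in the linear range, the full-length band reports what you need.

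Extraction could favour one condition, since starved cells toughen their walls. After only 2.5 hours, though, thorough disruption in TCA is unlikely to produce anything approaching a twofold bias. The acid also stops vacuolar proteases from acting during lysis, and a badly extracted sample would show on your total-protein stain.

That leaves the denominator. Cells in acetate finish divisions with little growth, so both size and protein content may fall. Loading equal cell numbers handles this properly, with the stain serving as a check on recovery, because dividing by it would give you abundance per unit protein instead. A parallel culture left in growth medium would help attribute a change to acetate, but you only need to compare the two states you might harvest.

Use your one tagged strain in two conditions, mid-log immediately before the shift and 2.5 hours into acetate. Sample each of the three cultures at both times, giving six extracts, and run them on one gel beside the untagged control you already planned. I am confident that the three paired ratios will be enough for budgeting, and I would add nothing.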